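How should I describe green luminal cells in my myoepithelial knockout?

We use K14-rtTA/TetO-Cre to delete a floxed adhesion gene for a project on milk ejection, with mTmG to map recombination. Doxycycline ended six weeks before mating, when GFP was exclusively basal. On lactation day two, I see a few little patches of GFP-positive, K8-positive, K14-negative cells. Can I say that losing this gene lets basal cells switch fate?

The detail that stands out is the pregnancy between your specificity check and your harvest. This driver can recombine the reporter in luminal cells during pregnancy without doxycycline, which makes leak the leading explanation. Negative K14 staining doesn't help, because a brief burst of Cre leaves permanent GFP.

Collect never-induced females of the same full genotype, at the same parity, on lactation day two. The leak is not well quantified, so you need your own baseline. Count luminal clones per epithelial area in each mouse, record their sizes and the labeled luminal fraction, and subtract the never-induced mean from the induced mean. Patches lacking green basal neighbors also favor a luminal origin.

To implicate your gene, make the same comparison in mice without the floxed allele and ask whether the excess is larger in knockouts. Even then, exclude luminal cells labeled during the pulse. Bear in mind that stray Cre could delete your gene in luminal cells too.

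For now, write that the patches probably reflect doxycycline-independent recombination and do not demonstrate a fate switch.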